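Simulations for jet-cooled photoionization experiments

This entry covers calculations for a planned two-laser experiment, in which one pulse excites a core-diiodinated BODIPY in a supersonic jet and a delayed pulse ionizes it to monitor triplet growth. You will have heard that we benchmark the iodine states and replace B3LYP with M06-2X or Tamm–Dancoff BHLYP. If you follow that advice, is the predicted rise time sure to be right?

No. The change improves the state energies, but a gain in rates or yields has not been established. Make it anyway, because in gas-phase core-iodinated BODIPYs B3LYP puts the strongly coupled iodine (n,π*) states over 1 eV too low, even while describing the lowest singlets well.

1. Optimize with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential. The fault concerns excitation energies, so B3LYP still serves for the geometry.

2. Calculate ten excited singlets and ten triplets with ADC(2) and each candidate functional. Reaching this high matters most, since the bright singlets are local excitations and reveal nothing of the error.

3. Pair states across methods by orbital character, because their order changes. Identify both the (n,π*) and the C–I σ* states. An orbital overlap below 0.3 suggests charge transfer, such as the iodine-to-ring excitation that functionals with little exact exchange underestimate.

4. Compare energies and spin–orbit couplings for all the paired states. In the planar molecule, couplings involving the iodine states reach about 1,000 times those among the low (π,π*) states, so they must count in your choice.

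5. Select M06-2X or Tamm–Dancoff BHLYP, either of which removes most of the (n,π*) error. Expect BHLYP to give a worse S1 energy than B3LYP, and accept that cost.

6. Include the upper states in the dynamics. With artificially amplified coupling, triplets above T3 fill as quickly as the lower ones in diiodinated BODIPY. Real crossing may run mainly through low states that gain coupling by out-of-plane motion, which could make propagating the upper ones unnecessary. That borrowed coupling also depends on the iodine states' energies, so the benchmark is useful on either route.

7. Run the surface hopping for the jet experiment with Tamm–Dancoff BHLYP-D3, starting with S0–S6 and T1–T10 so that both routes are available.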